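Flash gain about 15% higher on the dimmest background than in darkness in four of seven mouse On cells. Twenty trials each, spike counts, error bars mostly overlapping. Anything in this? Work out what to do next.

Probably not, on this evidence. Four of seven cells going up is what chance would give. For scale, with Poisson-like counts of five spikes per flash, twenty trials give a standard error of 10% on each mean and about 14% on their ratio, before any noise from baseline subtraction. A small real increase is plausible, though, because a dim background can depolarize a cell and lift weak responses over spike threshold. In primate On parasol cells, it also relieves a circuit nonlinearity that suppresses weak responses in darkness, though your cells may differ. It merits a reanalysis and, if that holds up, one focused experiment.

1. Calculate the log ratio of background to dark gain for all seven cells, and put a confidence interval on the mean. This paired comparison tells you more than overlapping error bars. If the other three cancel the four, I'd move on.

2. Check the order of the blocks. If darkness always came first, continued dark adaptation or settling could produce the rise. A closing dark block that is also high could mean either drift or a lingering effect of the backgrounds.

3. Subtract maintained firing separately for each condition, using the same counting window. Otherwise, extra background spikes get counted as gain. Compare the same flash strengths too, since the response may be nonlinear.

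4. If the effect survives, collect 100 to 200 trials per condition. In the example above, that brings the error on each ratio to about 4 to 6%. Take the dark trials first, on a fresh piece once responses are steady, since earlier light may raise dark gain and hide the difference. Then repeat a dim reference background to track drift, and finish in darkness to test for history dependence. Fix the analysis beforehand and use about ten new cells of one type from at least three mice. Add backgrounds at half and twice the level if time allows.

5. If it replicates, record spikes and excitatory currents with matched light histories. A rise only in spikes points to spike threshold or inhibition, whereas a rise in excitation places it upstream.

If your aim is just the overall adaptation curve, keep the points as measured, fit with maximum gain free, and report no detectable change at the dimmest background.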